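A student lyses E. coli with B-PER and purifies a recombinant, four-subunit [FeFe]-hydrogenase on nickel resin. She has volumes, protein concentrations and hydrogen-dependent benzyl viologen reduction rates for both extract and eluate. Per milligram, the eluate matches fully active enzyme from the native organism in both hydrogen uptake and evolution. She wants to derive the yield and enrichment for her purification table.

Measured activity equals enzyme mass times the working fraction times the specific activity of intact enzyme. Detergent protocols can shrink that fraction while leaving a complex purifiable, which would call for sonication with DTT and FMN. Here the eluate matches fully active enzyme, so the fraction is near one and B-PER can stay.

Activity adds across volume, so each sample's total, U, is its activity per millilitre times its volume. Dividing by total protein gives specific activity, S. Therefore, percentage yield is 100 × U(eluate)/U(extract), and enrichment is S(eluate)/S(extract).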